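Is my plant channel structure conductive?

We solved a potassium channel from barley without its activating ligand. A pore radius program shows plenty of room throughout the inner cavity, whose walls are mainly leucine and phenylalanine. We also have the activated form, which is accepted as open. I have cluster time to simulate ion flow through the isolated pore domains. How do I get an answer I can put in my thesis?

A hydrophobic cavity can be wide enough for ions yet block them by losing water, and that loss may require the surrounding helices to shift. Radius alone therefore cannot answer you. Nor can a simulation with an anchored backbone, which may hold a closed pore wet.

Use backbone restraints only for roughly 50 ns of initial filling. Then, crucially, take all position restraints off both proteins. Wait at least 200 ns without voltage for water occupancy, cross-pore distances, side-chain directions and hinge hydrogen bonds to steady.

Next, apply 300 mV in 1 M KCl to five to ten free replicas of about 1 µs each. Current is net crossings times the elementary charge, divided by time. Describe the relaxed pore as non-conducting if its hydration and current are both far under the activated form's. It need not be empty. Rule out lipid entry, a damaged assembly, and shrinkage that is large, erratic or shared by the control.

The evidence comes mainly from BK-type channels, so test the effect in barley by repeating with the inner helices restrained. Present the solved and relaxed conformations separately.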